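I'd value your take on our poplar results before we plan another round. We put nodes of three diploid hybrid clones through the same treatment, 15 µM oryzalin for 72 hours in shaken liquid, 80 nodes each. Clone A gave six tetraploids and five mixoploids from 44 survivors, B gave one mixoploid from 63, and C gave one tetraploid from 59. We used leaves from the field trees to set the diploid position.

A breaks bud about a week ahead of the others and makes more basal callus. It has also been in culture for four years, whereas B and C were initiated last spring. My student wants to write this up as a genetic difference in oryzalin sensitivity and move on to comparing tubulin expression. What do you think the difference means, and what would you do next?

You can't yet credit the difference to oryzalin. Shaking with solvent may itself double some cells, which could explain B's and C's single hits and part of A's yield. A may also have had more cells dividing during the soak, given its earlier bud break. That could reflect genotype or four years of adaptation to culture, and your design can't separate them. With only seven tetraploids from one run, tubulin work is premature.

- First run untreated cultures of each clone through flow. A may already contain tetraploid cells, which field leaves wouldn't reveal.
- Preculture nodes to the same stage of bud swelling, then compare 0, 15 and 30 µM over three independent runs, scoring tetraploids per node treated. Give the zero dose identical solvent, shaking, node numbers and flow screening, and credit oryzalin only with the excess over each clone's control.
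- Reinitiate A from the tree and, once established, compare it with the old stock.

Take only axillary shoots, since callus is more prone to spontaneous doubling. If fresh A still responds more at a matched stage, a genetic difference becomes worth pursuing.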